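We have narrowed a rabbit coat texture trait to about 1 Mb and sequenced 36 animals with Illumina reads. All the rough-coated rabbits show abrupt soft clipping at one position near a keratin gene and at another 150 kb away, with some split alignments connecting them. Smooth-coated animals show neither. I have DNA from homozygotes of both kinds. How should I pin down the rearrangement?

Reads from DNA that the reference lacks can align to a brief repeat elsewhere, creating abrupt, carrier-only clipping where nothing is broken. Connecting your two positions could therefore exaggerate or misplace the variant.

Span each position separately by long-range PCR in both homozygous groups, leaving time for much longer products, and read the amplicons on a long-read platform. A site where rough rabbits match the reference is probably intact. Splice the allele you recover into the reference and map everyone again. Accept it as the full explanation only if the original clipping disappears at both positions.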